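An autophagy researcher would naturally assume that bafilomycin, which blocks the last step of cellular recycling, leaves the first steps alone. Yet I read that routine doses raise an initiation signal in fed cells, probably through oxidative stress. With those cells as the reference, starvation seems to do less than it really does.

My note on this: a measuring reagent can move one group towards the other before any comparison is made.

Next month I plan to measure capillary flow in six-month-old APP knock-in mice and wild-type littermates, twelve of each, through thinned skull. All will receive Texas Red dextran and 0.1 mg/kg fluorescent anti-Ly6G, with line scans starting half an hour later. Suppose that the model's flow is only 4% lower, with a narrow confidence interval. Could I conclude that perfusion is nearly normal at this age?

I too would be measuring only after adding something that acts on the machinery. The antibody is my bafilomycin, and it binds the very cells that plug capillaries. One difference matters: here it is the diseased group that would move, since wild-types have few plugs to release. A test in wild-types alone would falsely reassure me.

So I couldn't conclude that. Even this non-depleting dose can raise flow in amyloid mice, probably by loosening neutrophil adhesion, and my 4% might be the remnant of a larger deficit. A narrow interval wouldn't reveal the bias. Other labs' results are mixed, so I need my own check.

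I'll scan with dextran alone first, then inject and follow the same vessels in both genotypes, with isotype controls for drift, and test the genotype-by-treatment interaction. My statement about perfusion will rest on the pre-antibody scans.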